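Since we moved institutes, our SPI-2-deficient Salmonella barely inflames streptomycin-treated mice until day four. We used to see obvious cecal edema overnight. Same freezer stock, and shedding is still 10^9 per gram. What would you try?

I would try ampicillin pretreatment first. With the same stock and full colonization, the likeliest change is the microbiota. Overnight colitis depends on SPI-1-driven invasion, and commensals that survive streptomycin can blunt invasion or the mucosal response without reducing shedding. Ampicillin leaves a different community and tends to give earlier, stronger colitis with SPI-2 mutants, though the benefit needs checking in your colony.

These are the causes I would consider, in order:

- The mice carry different flora. Replace streptomycin with one gavage of 20 mg ampicillin sodium salt in 50 µL sterile water, 24 hours before infection. Your strain must be ampicillin-resistant, for example through a bla plasmid, or residual drug could suppress it. Alternatively, order from the exact vendor and barrier room you used before, matching the substrain, then house them separately and infect after about a week. If your line was rederived for the move, it will have lost its original community.
- The diet or husbandry changed. Chow, autoclaving and water treatment all affect cecal flora and metabolites, so ask the old facility what it used and match that for two weeks.
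- The inoculum is less invasive. New shakers, tubes and media can alter SPI-1 expression. Use the standard four-hour subculture in LB with 0.3 M NaCl and gentle aeration, giving about 5 × 10^7 CFU.

One pilot should narrow this down. Give the same inoculum to four or five local mice after ampicillin and as many after 20 to 25 mg of fresh streptomycin. Add streptomycin-treated imports if available, and a few streptomycin-treated local mice given the wild-type parent. At 24 hours, measure cecal weight, cecal CFU, lipocalin-2 and histology. If ampicillin restores edema, with lipocalin-2 well above 200 ng/g, use it for every group, but do not compare the results directly with your old streptomycin data. If the mutant inflames only the imports, switch source. If it inflames no group, run a HeLa invasion assay against an SPI-1 mutant control, and turn to diet if invasion is normal.

Should ampicillin fail and the old mice be unavailable, try a second vendor or gnotobiotic mice with a low-complexity flora, which usually need no streptomycin. Wild type is also reasonable for a one-day experiment if it works and your question allows it. I would avoid simply adopting day four, since that inflammation may arise by a different mechanism.

Freeze feces from each group before and after pretreatment, so you can identify the difference by 16S sequencing later.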